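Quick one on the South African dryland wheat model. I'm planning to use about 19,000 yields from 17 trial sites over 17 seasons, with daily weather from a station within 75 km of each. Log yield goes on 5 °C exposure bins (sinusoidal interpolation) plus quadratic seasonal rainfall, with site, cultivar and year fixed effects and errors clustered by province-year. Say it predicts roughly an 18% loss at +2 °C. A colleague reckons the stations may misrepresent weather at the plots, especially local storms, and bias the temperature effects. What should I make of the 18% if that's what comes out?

The useful question is which differences between station and plot survive your fixed effects. A steady offset from elevation is largely absorbed by the site effects. It doesn't cancel exactly with bins, because it shifts the apparent damage threshold, but you fit and project on the same station scale, so the warming estimate is much less affected. Hot spells also extend well beyond 75 km. The remaining temperature noise would tend to shrink the estimated loss modestly.

Storms are patchier, so your colleague is right that rainfall is measured less well. If hot seasons are also dry, some drought damage could be credited to heat. However, summing over a season averages out many missed storms, much winter rain is frontal, and year effects absorb shared droughts. To explain much of the 18%, the missed rainfall would have to track local temperature anomalies strongly, which scattered storms are unlikely to do. I would expect a net bias of a few percentage points at most, as a rough estimate.

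I would take 18% as a reasonable estimate for +2 °C with rainfall and management unchanged, and report it with its clustered interval. Refitting on the sites nearest their stations is a cheap reply to your colleague, and I would expect a similar figure.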